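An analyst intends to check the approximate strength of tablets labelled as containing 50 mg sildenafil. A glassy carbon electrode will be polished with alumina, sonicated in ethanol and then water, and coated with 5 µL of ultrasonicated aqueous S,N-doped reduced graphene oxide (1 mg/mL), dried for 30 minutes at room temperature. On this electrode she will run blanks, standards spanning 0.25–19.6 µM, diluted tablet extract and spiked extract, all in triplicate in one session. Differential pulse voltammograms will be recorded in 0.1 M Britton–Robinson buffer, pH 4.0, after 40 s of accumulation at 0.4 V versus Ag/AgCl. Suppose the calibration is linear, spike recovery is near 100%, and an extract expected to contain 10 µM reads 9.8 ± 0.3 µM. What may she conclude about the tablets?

A sildenafil molecule diluted into pH 4.0 buffer is mostly protonated and, at 10 µM, far below its solubility limit. It is stable while waiting on the bench. During 40 seconds at 0.4 V it adsorbs on the graphene film but remains intact, because oxidation needs a considerably more positive potential, reached only during the scan. Molecules from standards and tablets experience the same sequence.

The surface they meet could differ between coatings, since dried drops vary in area and thickness. That would matter if calibration used one electrode and the extract another. Here every solution meets the same film in one session, so its particular sensitivity is built into the calibration slope and cancels.

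A molecule arriving late in the session might instead find sites occupied by oxidation products or excipients, or be measured alongside sildenafil left from an earlier run. Such effects would need to reach roughly 10% to alter an approximate strength check. Appreciable carryover would show in the blanks, while a sensitivity loss of that size would lower the spike recovery. Recovery near 100%, linear calibration and scatter of about 3% make a large error unlikely.

She may conclude that the sampled tablets contain about 98% of the labelled amount, or 49 ± 1.5 mg of sildenafil per tablet, with the uncertainty carrying the same meaning as the quoted ± 0.3 µM. This is consistent with the 50 mg label, and the 2% difference is not evidence of a shortfall.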